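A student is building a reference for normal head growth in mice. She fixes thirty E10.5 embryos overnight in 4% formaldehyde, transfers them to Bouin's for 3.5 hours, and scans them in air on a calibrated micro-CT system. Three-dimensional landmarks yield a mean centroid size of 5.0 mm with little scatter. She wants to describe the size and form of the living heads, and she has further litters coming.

Divide by the fraction of size that this fixative leaves before interpreting anything.

**1. What living size should she report?**

Lacking her own calibration, she calculates 5.0 / 0.735, or about 6.8 mm, and states all three numbers. Bouin's can remove roughly a quarter of linear size, which neither scanner calibration nor low scatter reveals. She is assuming that all axes shrink similarly.

**2. Why not allow the usual 10–20%, or add back the percentage lost?**

Even assuming a 20% loss gives only 5.0 / 0.80 = 6.25 mm. Adding a quarter gives the same shortfall, because the loss was a share of the larger, fresh head. The divisor has thin support and labs disagree, so she should verify it by photographing new embryos fresh and processed, then dividing the processed mean size by the fresh mean.

**3. Would a fixative that preserves size also preserve form?**

It might not. Formaldehyde–glutaraldehyde mixtures usually lose under a tenth, yet heads fixed with 1% glutaraldehyde can deform during scanning in air. She could start with 4% formaldehyde plus 5% glutaraldehyde and an hour in iodinated contrast, comparing each head's superimposed landmarks with its fresh ones.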